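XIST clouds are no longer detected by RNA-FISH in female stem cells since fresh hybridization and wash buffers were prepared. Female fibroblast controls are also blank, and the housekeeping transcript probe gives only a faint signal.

One of the new buffers is almost certainly at fault. Blank fibroblasts and a faint housekeeping signal point to the assay, so these runs say nothing about XIST in your stem cells.

My first bet is excessive stringency from too little salt or too much formamide, which strips off probes. Check the SSC dilution and which recipe was followed. Short oligo pools usually need 10% formamide in 2x SSC at 37°C for both hybridization and washing. Nick-translated probes typically use 50% formamide in 2x SSC, hybridized at 37°C and washed at 42°C. Using that recipe on oligos would give just this result.

Next is RNase contamination, often from water or BSA. Remake the buffers with nuclease-free reagents and add 2 mM vanadyl ribonucleoside complex to the hybridization mix. The other candidates are degraded formamide, incorrect pH, and missing or poorly dissolved dextran sulfate. Use fresh deionized formamide, check that the washes are at pH 7.0 to 7.5, and make sure the dextran sulfate is fully dissolved at 10% final. If your hybridization buffer is a 2x stock, confirm that it was diluted correctly.

To locate the fault in one overnight run, remake both buffers from unopened stocks or borrow working ones. Hybridize four freshly fixed fibroblast coverslips with both probes, using both suspect buffers, both replacements, and each of the two mixed combinations. Image at your previously successful settings. The signal should fail wherever the bad buffer was used.

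If all four fail, try a fresh probe aliquot, measure the actual incubator and bath temperatures, and image an old positive slide to check the microscope. Commercial buffers matched to your probe type are a good fallback, and XIST RT-qPCR can confirm expression meanwhile.

Return to the stem cells once most fibroblast nuclei show a single cloud, using coverslips that never touched the suspect solutions. Freeze the validated hybridization buffer in single-use aliquots at -20°C, and save a few to test future batches against.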